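What becomes of the cells that a method misses? Neuroanatomists trace cortical neurons projecting to lower brain regions and often assign the unlabelled remainder to another class. Small injections miss the earliest-born group, which can reverse the apparent birth order.

Soon after a heart attack in mice, a fluorescent reporter misses most activated fibroblasts, probably because it lags behind the protein it represents, so they contaminate the "negative" fraction. Both methods leave missed cells in the wrong group.

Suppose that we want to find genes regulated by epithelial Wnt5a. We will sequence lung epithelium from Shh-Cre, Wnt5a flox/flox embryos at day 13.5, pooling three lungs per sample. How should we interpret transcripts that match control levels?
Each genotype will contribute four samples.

This design also assumes full coverage, and overlooked cells dilute contrasts. Cre corresponds to the tracer, and the mutant sample to the contaminated fraction. Worse, undeleted cells can secrete Wnt5a to their neighbours, so real targets might look unregulated even after sorting.

Early Shh-Cre can miss a Wnt5a branching defect that later Sox9-Cre exposes, probably through incomplete deletion. Findings differ between laboratories, so check before sequencing. Measure floxed-exon loss in sorted epithelium at the harvest stage, remembering that 80% allele deletion leaves 20–40% of cells with a working copy. Ideally add Sox9-Cre samples, allowing for its activity in cartilage precursors. Without near-complete loss, list transcripts as "unchanged in this genotype", never as independent of epithelial Wnt5a.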